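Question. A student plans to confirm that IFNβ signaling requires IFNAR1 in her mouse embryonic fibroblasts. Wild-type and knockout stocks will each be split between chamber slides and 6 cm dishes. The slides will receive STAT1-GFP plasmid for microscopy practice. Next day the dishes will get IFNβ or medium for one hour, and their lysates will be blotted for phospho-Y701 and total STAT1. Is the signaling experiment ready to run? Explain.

Model answer. A plasmid encoding the readout protein raises the possibility of activation through excess alone. Overexpressed STAT1 can, in some systems, be phosphorylated on Y701 without the receptor, which makes knockouts seem responsive and induction seem weak.

For that to happen, however, the extra STAT1 must be in the cells that are measured. The plasmid goes only onto the slides. The lysates come from separate, untransfected dishes, so the blot reports endogenous STAT1, and both genotypes already have untreated controls.

She can proceed as planned. She should divide phospho-Y701 by total STAT1 and compare treated with untreated dishes, expecting a clear increase in wild-type cells and none in the knockout.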